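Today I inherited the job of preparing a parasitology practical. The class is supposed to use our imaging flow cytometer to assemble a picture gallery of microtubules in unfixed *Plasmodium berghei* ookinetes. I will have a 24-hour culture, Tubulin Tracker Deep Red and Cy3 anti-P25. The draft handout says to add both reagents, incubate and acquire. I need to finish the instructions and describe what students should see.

As drafted, this could give the class an empty tubulin channel. Despite its cell-permeant label, the dye scarcely stains intact mature ookinetes, although it works on 4-hour zygotes.

My essential addition is a 2-minute exposure to 250 µg/mL L-α-lysophosphatidylcholine, washed out before staining. Students will first disperse clumps with a 26-gauge needle and save an untreated portion. Treatment, washing and staining all use PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.

Both portions get 1:2000 dye plus antibody for 45 minutes at room temperature, then go into calcium- and magnesium-free Dulbecco's PBS and through 40 µm mesh. Students will select ookinetes by P25 and shape alone.

The handout should predict peripheral fluorescence in only some treated cells, ask for that fraction, and explain that dark cells may have perfectly good microtubules. This has not worked uniformly across labs, so I will rehearse with both portions beforehand and adjust the exposure if necessary.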